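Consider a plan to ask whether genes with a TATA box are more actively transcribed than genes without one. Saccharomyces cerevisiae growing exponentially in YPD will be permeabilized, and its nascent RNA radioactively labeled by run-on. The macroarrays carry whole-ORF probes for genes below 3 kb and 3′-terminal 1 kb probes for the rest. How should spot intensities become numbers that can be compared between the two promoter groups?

Most people would first divide by genomic DNA signal from the same filter. That accounts for differences among spots, yet the normalized run-on still falls with ORF length more steeply than Pol II ChIP does. A difference in gene lengths could therefore pass for a promoter effect.

To derive the adjustment, average the normalized replicates and express both assays as z-scores of their log2 values. Each run-on score is then a trend at length L plus the gene's own departure from it:

z = R(L) + e

ChIP has its own, shallower trend, C(L). Estimate R and C by lowess, beginning with a 20% span. Since changing probe design shifts the signal, fit each design separately.

Subtracting all of R would erase even the slight decline that ChIP shows. The excess is only R − C, so:

z* = z − [R(L) − C(L)] = C(L) + e

Each gene keeps its departure and takes on ChIP's trend, including any bias in that trend. With m and s the original log2 run-on mean and standard deviation, calculate 2^(m + s × z*) and compare the two promoter groups on that quantity.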